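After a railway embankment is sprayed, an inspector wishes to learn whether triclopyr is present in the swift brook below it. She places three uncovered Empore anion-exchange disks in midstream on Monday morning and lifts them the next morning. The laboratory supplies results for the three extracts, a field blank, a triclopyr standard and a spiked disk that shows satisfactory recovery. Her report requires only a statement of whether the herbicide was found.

The usual screen simply extracts a bare disk and looks for the compound. Its weakness is that, after roughly a week in fast water, such disks can start losing integrity and become hard to process. That lifetime is uncertain, so longer exposures need a membrane or a check with spares.

This exposure lasted one day, within the one to four days appropriate for bare disks, so the usual screen is sound. Confirm the peak against the standard, and report triclopyr as found if it exceeds both the blank and the detection limit.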